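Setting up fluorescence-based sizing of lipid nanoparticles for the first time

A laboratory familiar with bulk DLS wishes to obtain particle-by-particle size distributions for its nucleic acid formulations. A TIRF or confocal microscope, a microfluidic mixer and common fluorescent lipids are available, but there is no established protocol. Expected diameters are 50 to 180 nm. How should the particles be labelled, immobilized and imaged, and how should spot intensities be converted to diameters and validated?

Label the lipid, tether the particles sparsely, and calibrate integrated spot brightness against an independent number-weighted size measurement. Add about 0.2 mol% rhodamine-DOPE and 0.05 mol% biotin-PEG-DSPE to the ethanol phase before mixing, then dialyse and confirm by DLS that size is unchanged.

Coat clean coverslips with PLL-PEG containing a few percent biotinylated polymer, incubate with 0.1 mg/mL NeutrAvidin for ten minutes, and rinse. Start near 1e9 particles/mL and wash at about one spot per 10 µm². A surface without NeutrAvidin should remain almost blank.

Image several thousand particles at fixed settings with 50 to 100 ms exposures, avoiding saturation, since brightness may span fiftyfold. Use TIRF just beyond the critical angle, because a shallow field underestimates large particles. Confocal avoids this bias but is slower.

Subtract background, correct for uneven illumination, and match median brightness to the median diameter from NTA or cryo-EM. Diameter scales with the cube root of intensity if dye fills the particle, or the square root if it stays at the surface, as a labelled PEG-lipid does. For rhodamine-DOPE premixed with ionizable lipid, start with the cube root, since the anionic dye is probably drawn inside with the nucleic acid during acidic mixing. This may vary with formulation, so determine the exponent from three batches made at different flow rates. Hollow liposome standards do not transfer directly.

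Validate on a separate batch, aiming for agreement within 10 to 20%. NTA can miss the smallest particles, while DLS will normally read larger.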